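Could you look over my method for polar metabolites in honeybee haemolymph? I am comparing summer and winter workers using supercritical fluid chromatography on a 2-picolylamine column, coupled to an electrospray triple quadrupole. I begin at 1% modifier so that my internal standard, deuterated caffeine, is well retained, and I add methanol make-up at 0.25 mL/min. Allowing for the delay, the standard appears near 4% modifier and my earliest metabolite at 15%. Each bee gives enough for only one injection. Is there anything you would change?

I would begin at about 11% modifier, letting your earliest metabolite set the start. At present your standard arrives in almost pure CO2, which can make the electrospray pulse even with make-up running. Its area can then jump between injections while its retention time looks perfect. With one injection per bee, you would mistake that noise for differences between animals, in every metabolite.

Before using individual samples, spike a haemolymph pool and inject it about six times from 11% and six times from 1%. Calculate relative standard deviations for the caffeine area, each metabolite area and each ratio. If only the early peak scatters at the low start, pulsing is likely. Do make this comparison, because the evidence for raising the start is limited and the effect depends on the column and interface.

Next, make sure your first metabolites still separate and caffeine stays clear of the solvent front. Should it merge with the front, or make the ratios less precise than the uncorrected areas, switch to a labelled compound eluting among your metabolites.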